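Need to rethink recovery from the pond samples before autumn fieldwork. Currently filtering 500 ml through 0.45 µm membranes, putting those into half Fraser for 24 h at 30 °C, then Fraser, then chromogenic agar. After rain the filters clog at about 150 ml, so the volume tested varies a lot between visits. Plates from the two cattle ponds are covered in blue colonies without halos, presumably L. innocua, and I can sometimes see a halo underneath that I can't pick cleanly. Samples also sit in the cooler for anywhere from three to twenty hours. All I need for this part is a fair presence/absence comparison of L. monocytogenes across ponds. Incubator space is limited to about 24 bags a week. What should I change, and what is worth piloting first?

Pilot earlier plating on the cattle ponds first, since L. innocua can overgrow L. monocytogenes during enrichment. Plate the half Fraser at 24 hours as well as the Fraser, spreading tenfold dilutions to separate halos, and restreak any buried ones. Compare with hly PCR on the same broths, which needs no extra bags. If PCR finds more positives, screen every pond that way.

Fix the volume at 500 ml by pooling about four membranes in one bag, including any prefilter because cells stick to sediment. If that's too slow, use 100 ml everywhere, accepting lower sensitivity.

Keep samples chilled, process them all the next morning at a similar age, and rotate collection order. Allow two bags for controls, and favour repeat visits covering all ponds in the same week.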